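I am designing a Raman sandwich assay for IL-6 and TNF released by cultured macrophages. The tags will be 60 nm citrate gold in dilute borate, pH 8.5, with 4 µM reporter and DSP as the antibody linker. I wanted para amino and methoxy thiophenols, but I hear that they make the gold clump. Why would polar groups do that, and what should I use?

Both do aggregate that gold, with DSP present too. The likely reason is too little charge repulsion: coating weakens the particles' negative charge, and does so more at lower Hammett σp. Bridging or hydrogen bonding through the para groups has not been excluded. Whatever the cause, polarity is a poor guide, and hydroxy fails as well. Fresh coatings stay dispersed above a σp of around −0.2, so shortlist nitro, cyano and trifluoromethyl before comparing spectra. Make your IL-6 tag with nitro (1336 cm⁻¹) and your TNF tag with cyano (2225 cm⁻¹).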